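When a potent enzyme and its disabled mutant both stop yeast growing, a hasty reader decides that catalysis is irrelevant. Yet at low expression, only the normal enzyme may inhibit growth. The mutant probably keeps a trace of activity, which becomes enough when the cell makes a great deal of it.

A modeller can similarly misjudge bacterial genes transcribed by T7 polymerase, by assuming that ample repressor reduces them all to background. Expression actually levels off higher, and the leak grows with promoter strength and polymerase supply. In both cases, something counted as zero seems to remain active, and the conditions decide how much that matters.

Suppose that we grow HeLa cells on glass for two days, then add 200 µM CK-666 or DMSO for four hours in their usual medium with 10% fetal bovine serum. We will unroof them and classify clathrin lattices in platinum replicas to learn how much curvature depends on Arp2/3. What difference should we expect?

This design also counts a suppressed activity as absent. Drugged Arp2/3 corresponds to the mutant enzyme or repressed gene, and any actin branches it still builds could keep bending lattices. Expect some extra flat lattices, perhaps, but a shift that understates the role of Arp2/3.

The aggravating condition here has to be known from experience: abundant branched actin survives CK-666 in 2–10% serum. Serum may inactivate the drug or stimulate the complex, so we adjust the medium where a yeast worker would adjust expression.

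1. Move attached cells to DMEM with 0.1% serum for about 18 hours.
2. Give 200 µM CK-666 for four hours at 37°C in L-15 with 0.1% serum, without added CO₂.
3. Compare with 0.2% DMSO in identical media, since starvation itself enlarges flat lattices. Keep another group in 10% serum.
4. Transfer quickly to ice-cold buffer, unroof and fix immediately.
5. Before interpreting shapes, score the fraction of lattices touching branched actin in every group. Most treated lattices should lack it. If it remains common, report a negative result as inconclusive.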